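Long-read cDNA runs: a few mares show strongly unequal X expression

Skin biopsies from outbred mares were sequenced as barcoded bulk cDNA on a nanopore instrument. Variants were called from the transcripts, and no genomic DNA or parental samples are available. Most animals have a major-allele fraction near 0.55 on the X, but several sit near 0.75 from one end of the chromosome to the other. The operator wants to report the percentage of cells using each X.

Possible causes: Inactivation may be skewed, or the whole library may be imbalanced. An equal mixture of RNA from a heterozygote and a homozygote, for instance, gives 0.75 at that site with no skew at all. Longer reads, reference-bias filters and agreement along the X do not remove this possibility.

Test: Choose the two horse autosomes most similar in size to the X. Process them from every barcode with the caller, thresholds and filters used for the X. Convert each reference fraction r to x = max(r, 1 − r). Using at least ten SNPs per chromosome, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1.

Action: Reject any library in which either autosomal μ reaches 0.60. If both are lower, report the X value as the approximate share of cells with the same active X, parent unknown.

Limits: The threshold is a rule of thumb, so confirm that ordinary libraries on your instrument give 0.50–0.60. A pass does not exclude artifacts confined to the X.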